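When a model's form is decreed instead of tested, its estimates inherit the mistake.

Geneticists, for instance, date a species' spread from the differences between DNA sequences. A model permitting just one expansion, faced with traces of two, follows the stronger and can still pass its fit test. Sites with the same history then receive very different dates.

Cell biologists meet similar trouble when they hold an approximate lineage tree fixed and estimate only its timing. The growth rate can be greatly exaggerated, perhaps because early divisions are the only way to accommodate misplaced cells. Both models need checking against something besides their own fit.

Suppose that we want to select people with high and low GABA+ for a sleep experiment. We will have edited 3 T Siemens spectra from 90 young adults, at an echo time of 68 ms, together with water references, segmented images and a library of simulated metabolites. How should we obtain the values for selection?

Using that library alone would decree one source of signal near 3.0 ppm, like the single expansion. Macromolecules also contribute there, and another feature adjoins them at 3.2 ppm. GABA, if free to adjust like the tree's timing, probably broadens over both, and we could recruit the wrong people.

The smallest residual must therefore not decide. Include a macromolecule Gaussian at 3.0 ppm (two protons, 14 Hz wide), use a stiff baseline, and sum the Gaussian with GABA. Check that neither spreads over 3.2 ppm. Then rank-correlate each candidate method's water-referenced estimates, before tissue correction, with grey matter fraction. Bootstrap the subjects, and distrust a clearly weaker method however neatly it fits.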